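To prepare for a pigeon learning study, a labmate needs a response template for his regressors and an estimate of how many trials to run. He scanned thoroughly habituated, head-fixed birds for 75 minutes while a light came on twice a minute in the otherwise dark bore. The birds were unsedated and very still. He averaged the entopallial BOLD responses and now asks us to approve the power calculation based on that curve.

The calculation depends on a curve that may be too small, because idle, habituated pigeons doze with their eyes shut. Measure it again before choosing trial numbers. With ethical clearance, withhold water overnight, offer about 0.2 ml for 1 s within every light, and restore access after scanning. Rigid skull fixation keeps drinking motion negligible. Track jaw movements to verify engagement, and take the template from the entopallium, since reward activates much else. The template will represent light plus water. The loss from dozing is not established, so compare the old and new curves.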